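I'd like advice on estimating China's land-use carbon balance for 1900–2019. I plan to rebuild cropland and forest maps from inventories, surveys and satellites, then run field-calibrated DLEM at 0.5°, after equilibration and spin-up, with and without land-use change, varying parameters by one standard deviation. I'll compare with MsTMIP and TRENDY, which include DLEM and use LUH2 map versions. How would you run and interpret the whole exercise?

Let's follow a carbon atom in a Chinese forest. It enters a leaf within minutes, then may spend decades in wood and longer in soil. If the map says its stand was cleared, it returns to the air quickly by burning or slowly through decay and wood products. If the map says planting, new atoms accumulate for decades. Our flux therefore depends on when each hectare changed, and better histories can reasonably alter even its sign.

Is our atom in the right state in 1900? Spin-up leaves it near equilibrium, although real soils were still responding to earlier clearing. That could matter in the first decades, but the legacy should be small beside planting after 1980. We can check with an earlier start.

Next, might its fate reflect DLEM's peculiarities more than our maps? Models differ considerably in regrowth and soil turnover, so comparison with an ensemble mean alone would be ambiguous. But DLEM is in both ensembles, giving us a direct check. If its earlier runs sit among the other models and our new run moves well outside them, model identity is a poor explanation. Version, calibration and forcing differences remain, and one run of our own setup with LUH2 removes those.

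So we can proceed as planned, adding that matched run. We hold climate, CO2 and nitrogen inputs identical within each pair, and take the difference with and without land-use change as the land-use flux. We compare equivalent ensemble scenario differences over shared years, noting that MsTMIP ends in 2010 and checking each project's exact map version. We report the parameter spread as parameter uncertainty only. The likeliest result is earlier carbon loss followed by a stronger recent sink than LUH2 gives, as the rebuilt maps capture forest expansion. We can credit the matched difference to the maps, with its magnitude conditional on DLEM and checked against inventory biomass.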